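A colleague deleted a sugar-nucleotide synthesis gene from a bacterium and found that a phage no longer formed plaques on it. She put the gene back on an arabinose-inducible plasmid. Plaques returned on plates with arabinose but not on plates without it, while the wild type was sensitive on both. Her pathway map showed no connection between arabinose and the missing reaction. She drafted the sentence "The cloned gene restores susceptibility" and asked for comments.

The sentence is premature, because induction changed both expression and the available sugar. A sugar alone can reverse a metabolic mutant's phenotype, even with no mapped bypass. The wild type cannot reveal this, since it has no defect to reverse. She should spot phage dilutions on the wild type, the empty-vector mutant and the complemented mutant, each with and without arabinose. If the empty-vector mutant stays resistant on arabinose, her sentence stands. If it becomes as sensitive as the complemented strain, she should repeat the test using the native promoter.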